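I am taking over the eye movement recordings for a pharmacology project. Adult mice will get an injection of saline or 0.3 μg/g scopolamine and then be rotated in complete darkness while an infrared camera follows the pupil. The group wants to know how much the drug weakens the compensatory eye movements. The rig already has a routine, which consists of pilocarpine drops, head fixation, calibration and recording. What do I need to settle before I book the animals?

What catches my eye is that half these mice will have a muscarinic antagonist on board when the lights go out. Anecdotally, pilocarpine alone then fails to keep the pupil small enough to track. Perhaps scopolamine blocks the iris receptors it needs, or perhaps the usual dose or timing is inadequate. I can't wait it out, because the dilation lasts at least 90 minutes.

Adding topical brimonidine 0.2%/timolol 0.5% allows tracking at our dose. My saline mice must get identical drops, or I will be comparing eye treatments as well as injections.

Since volumes and timing are unsettled, I'll pilot a few scopolamine mice with our usual pilocarpine plus just enough brimonidine/timolol to cover the eye. I'll log pupil diameter, lost frames, alertness and temperature for a whole session, then repeat with pilocarpine alone another day. I'll also compare gain under both regimens in a few saline mice, on separate days in balanced order.

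If pilocarpine alone tracks throughout, everyone gets that. If the combination lowers gain, alertness or temperature, I'll adjust the dose and pilot again. Otherwise, everyone gets the combination.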